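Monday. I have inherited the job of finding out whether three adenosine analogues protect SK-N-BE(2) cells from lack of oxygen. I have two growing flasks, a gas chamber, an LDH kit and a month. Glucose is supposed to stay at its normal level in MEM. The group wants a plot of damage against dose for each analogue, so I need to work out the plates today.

Above all, I must keep 10% fetal calf serum on the cells throughout hypoxia. Dropping it would give me cleaner blanks and less drug binding, but possibly nothing to rescue. Serum drives protein synthesis, which is expensive in ATP. Without that expense, neuroblastoma cells can apparently get by on glycolysis for days. That also rules out overnight starvation, and I cannot assume 1% would do.

Will my cells behave this way? The evidence rests on one line, and other labs' experience is mixed. Some non-neuronal tumour lines actually die more in hypoxia when serum is cut. My first plates will therefore cover both media, with and without serum, in both hypoxia and normoxia, read at 24, 48 and 72 hours. I want definite damage above the matched control, well short of total lysis. Crowded wells or extra glucose might delay it.

For each run, I will do the following:

1. I will make fresh complete MEM with serum, 1 mM pyruvate and 2 mM stable glutamine, then equilibrate it under 95% N₂/5% CO₂ for about 15 hours.
2. Just before sealing the chamber, I will switch the 24-well plates to this medium, 500 µL per well, with analogue or vehicle. Extra wells get 5 µg/mL cycloheximide, which should protect by stopping translation.
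3. Around 12 hours in, I will harvest a spare plate for ATP per unit protein, as depletion may already be at its deepest. Caspase-3 can stay silent, so I won't depend on it.
4. At the endpoint, I will compute 100 × (sample − blank)/(maximum − blank). Matching cell-free medium supplies the blank. Each condition needs its own Triton maximum because cell numbers will diverge.

If damage is weak, I will review serum and growth state as well as the chamber seals. If an analogue works, I will measure protein synthesis before proposing a mechanism.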